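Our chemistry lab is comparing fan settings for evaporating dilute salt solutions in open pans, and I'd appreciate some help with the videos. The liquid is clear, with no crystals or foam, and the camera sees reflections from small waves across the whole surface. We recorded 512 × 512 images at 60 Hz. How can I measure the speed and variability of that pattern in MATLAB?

Start with `vision.PointTracker('BlockSize',[129 129],'NumPyramidLevels',1,'MaxBidirectionalError',8)`, and resist making the block small to get local detail. Your waves are near copies that keep reshaping, so even the default 31-pixel block can latch onto the wrong one and exaggerate the variability. A broad block covers many waves, while one level keeps distant lookalikes out of reach. The generous 8-pixel error limit matters because a tight one can reject most trajectories.

These values are a starting point from qualitative tuning. Overlay the tracks on a short recording and check for sudden jumps before comparing fans.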